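Dear student,

A result expressed against a reference will mislead you whenever that reference behaves differently from how you assumed.

RNA sequencing counts are commonly divided by one factor per sample, on the assumption that every gene rises in step with total reads. Many don't, so the scaled values still depend on sequencing depth, and two unrelated genes sharing that dependence can appear correlated.

Or consider a mouse ear repeatedly given ultraviolet light on one face. The shaded face seems a perfect control, yet its deeper skin loses pigment, for unknown reasons, and comparing faces exaggerates the tanning. In both cases, part of the apparent finding belongs to the yardstick.

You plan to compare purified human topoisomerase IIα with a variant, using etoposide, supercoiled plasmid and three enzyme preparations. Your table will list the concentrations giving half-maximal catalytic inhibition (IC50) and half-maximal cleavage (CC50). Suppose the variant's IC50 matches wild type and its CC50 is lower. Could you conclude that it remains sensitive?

Your yardstick is hidden in the word "maximal". Like the shaded skin, each enzyme's cleavage plateau can fall, and half of very little may be reached at a low dose. You could then label a resistant enzyme hypersensitive. IC50 won't protect you, since a drug can block catalysis while trapping few cleavage complexes. This happens with bacterial enzymes. How often human variants do it is uncertain, but the ambiguity is mathematical.

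So those two numbers would show retained potency and leave sensitivity undetermined. Titrate both enzymes to saturation at matched enzyme and DNA concentrations, and check their drug-free activity. Measure linear and nicked products separately as percentages of input DNA, subtract each enzyme's own baseline, and divide the variant's plateau by wild type's, with uncertainty from your replicates. A markedly lower plateau supports resistance, however low the CC50. Write "sensitive" only if plateau and potency both survive.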